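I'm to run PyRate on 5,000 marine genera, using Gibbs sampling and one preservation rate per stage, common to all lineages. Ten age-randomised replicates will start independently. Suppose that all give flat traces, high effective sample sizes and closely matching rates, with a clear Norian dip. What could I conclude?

Stability can deceive when the repeats share a consequential choice. Vesicle fusion signals, for instance, can replicate nicely and then change when the dyes trade places between the two vesicle populations. For a chain, that choice is its start. On large datasets, Gibbs sampling with Gamma heterogeneity among lineages (-mG) can settle on very different preservation rates in different runs, probably because it mixes poorly.

But my agreement would span separate starts, and a rate common to all lineages means no -mG. Without it, Gibbs matches Metropolis-Hastings almost exactly. I would pool the replicates after burn-in and conclude that, under this model, preservation was lower in the Norian.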